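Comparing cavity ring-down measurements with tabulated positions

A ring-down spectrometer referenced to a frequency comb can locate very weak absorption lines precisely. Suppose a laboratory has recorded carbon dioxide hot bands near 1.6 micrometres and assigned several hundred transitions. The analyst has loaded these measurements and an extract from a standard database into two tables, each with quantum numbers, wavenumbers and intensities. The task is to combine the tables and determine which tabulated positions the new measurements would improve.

Merging on full quantum numbers is safe only after the database's labels have been checked. A record may have the right position, intensity and lower state but the wrong P/Q/R branch, and therefore the wrong upper J. The merge then drops it or pairs it with a different transition. An error of one in J produces an apparent discrepancy of roughly 2BJ, where B is the rotational constant. For carbon dioxide near J = 20, this is about 16 cm⁻¹, however precise the instrument. Discarding such outliers would lose good lines and hide real position errors too.

First, follow the database's reference codes to its parent list. Note which positions come from experiment and which are purely calculated, and put incompletely assigned lines aside.

Second, find each database line in that parent without using branch, upper J or upper parity. Demand the same lower-state assignment, a wavenumber within 0.005 cm⁻¹ and an intensity within a factor of two, after converting to the same temperature and isotopic abundance. Tighten and loosen the limits to see that partners remain unique and unchanged.

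Third, compare upper labels and count the lines that agree, differ or lack a partner.

Fourth, decide disputed cases by energy. Add the line's wavenumber to its lower-state energy and determine which allowed, trusted level at J″ − 1, J″ or J″ + 1 matches. This also works when no parent list is available. Read some original records to exclude an import error, then update branch and parity while preserving the old entries.

Fifth, merge with the ring-down table on the corrected labels, imposing no wavenumber window. List label changes, position differences and unmatched lines separately.

Finally, graph absolute residuals against wavenumber on a logarithmic scale, before and after repair, marking strong and weak lines. Label offsets should leave both classes, although calculated positions may remain poor.

The known instance concerns the main hydrogen cyanide isotopologue in HITRAN2020, and its cause is unknown. If the third step finds negligible disagreement for carbon dioxide, a direct merge is appropriate.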